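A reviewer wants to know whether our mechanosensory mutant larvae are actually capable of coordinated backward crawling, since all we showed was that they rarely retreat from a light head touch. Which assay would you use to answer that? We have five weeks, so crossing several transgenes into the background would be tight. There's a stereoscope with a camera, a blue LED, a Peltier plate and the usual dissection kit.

I'd shine the blue LED on the head. Bright blue light evokes backward crawling through Bolwig's organ and class IV sensory neurons, so it bypasses gentle touch and needs no crosses.

Let a rinsed, feeding third instar settle on 2% agar under dim red light. During a forward run, illuminate its front end with a small spot for about five seconds. Adjust the intensity on controls until most reverse, then test 20 to 30 larvae per genotype, blind, with three trials a minute or more apart. Film at 30 fps, with an amber or red filter on the camera so the LED doesn't wash out the segments.

Report how often they reverse separately from how well. The reviewer needs to see consecutive waves travelling from head to tail, so measure the fraction completed, wave duration and distance per wave, and include a kymograph and movie.

If bouts are too short, tie a single filament of dental floss snugly around the thorax and leave it on. In wild type, the constriction induces bouts long enough to measure abdominal phase lags from the denticle bands. Your mutant may not sense it, so pilot both genotypes. Report this as constriction-induced crawling, since its speed may differ.

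If light works poorly, or your gene also affects class IV neurons, try the tie or let larvae crawl into a snug, dead-ended agar channel, where they have to back out. You can also collect spontaneous reversals from longer recordings, but they are scarce and rarely exceed two waves. I'd leave the Peltier until last, since heat tends to evoke turning or rolling. Normal backward waves in several mutants establish the capability, however they were triggered, whereas no response could still reflect a sensory defect.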